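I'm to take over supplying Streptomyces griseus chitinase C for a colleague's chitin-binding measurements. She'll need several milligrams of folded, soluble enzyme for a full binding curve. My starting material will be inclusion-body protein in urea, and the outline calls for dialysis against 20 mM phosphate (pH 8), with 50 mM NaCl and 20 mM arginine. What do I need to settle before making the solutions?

Her curve depends on my keeping the enzyme soluble, so the mixing order comes first. I'd normally adjust pH last, but with this chitinase I should expect that to cancel arginine's protection against aggregation. The free base pushes weak phosphate to roughly 10–10.5, and that alkalinity does part of the work.

I'll set the phosphate to 8.0, add 3.48 g/L free base (the hydrochloride won't raise it), note both readings, and label the flask "do not titrate". Once the enzyme has folded, I'll exchange it into plain pH 8 phosphate for her.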